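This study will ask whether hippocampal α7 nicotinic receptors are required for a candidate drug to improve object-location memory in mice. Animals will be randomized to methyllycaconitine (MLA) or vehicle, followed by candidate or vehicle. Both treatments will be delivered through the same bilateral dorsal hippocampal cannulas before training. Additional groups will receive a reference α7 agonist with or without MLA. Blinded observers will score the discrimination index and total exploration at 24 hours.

MLA will be retained as the antagonist. Its failure to block is inconclusive when it must reach the brain from the circulation, because 10 mg/kg may then occupy under a fifth of brain α7 receptors. Such designs call for a blocker selected by measured occupancy, such as NS-6740. That concern rests on limited evidence that varies between laboratories, so any systemic follow-up should check it by radioligand binding. The present study infuses MLA into the target tissue, and the standard analysis applies.

We will fit the discrimination index with candidate, MLA, and their interaction as factors. The primary contrast, reported with its 95% confidence interval, will be the candidate's benefit without MLA minus its benefit with MLA. Animals with misplaced cannulas will be excluded before unblinding. We will also examine exploration, MLA alone, and blockade of the reference agonist.

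Provided these controls are satisfactory, a reduced benefit will support a requirement for local α7 receptors. A preserved benefit, with an interval excluding meaningful attenuation, will count as evidence against that requirement.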